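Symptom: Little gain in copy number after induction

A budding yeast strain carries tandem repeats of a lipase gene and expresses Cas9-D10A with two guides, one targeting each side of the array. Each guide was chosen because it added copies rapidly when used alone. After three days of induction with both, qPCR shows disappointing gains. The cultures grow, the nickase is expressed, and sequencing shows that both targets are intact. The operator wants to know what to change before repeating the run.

Likely cause: Two strong nicks can be less than additive or fail entirely. Simultaneous breaks may hinder repair, although this is unproven.

Remedy: Weaken one side. Measure candidate guides singly in the finished strain, because strength depends on position. Keep the best, and oppose it with one having roughly a third to half its rate. Also try a nearly inactive partner, which can still boost expansion considerably. No optimal ratio is established, so compare the pairs in replicate cultures and choose the one adding the most copies per generation.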